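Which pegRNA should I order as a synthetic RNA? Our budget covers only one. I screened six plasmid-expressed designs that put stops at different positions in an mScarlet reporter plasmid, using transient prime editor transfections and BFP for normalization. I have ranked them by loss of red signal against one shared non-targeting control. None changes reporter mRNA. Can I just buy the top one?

Rank them by sequencing before you buy. Nickase targeting can reduce protein with no edit and no fall in mRNA. Your shared control misses that, so the losses probably overstate editing. You cannot assume equal background across designs, so their order could change too.

Repeat the screen in replicate, giving every pegRNA a matched control with Cas9 H840A nickase lacking reverse transcriptase, plus any second nicking guide that design uses. Collect fluorescence and DNA at around 48 hours. Deep-sequence each target, divide exact intended edits by all aligned reads, and choose on that fraction, tallying indels separately.

To interpret the red signal, call the BFP-normalized values N (non-targeting), K (nickase) and P (editor). Each design's background is 1 − K/N, while 1 − P/K approximates its editing-associated loss. The latter is unvalidated and assumes multiplicative effects, equal background from both enzymes and nonfluorescent edited copies. If it favors a different winner, follow the reads. Subtracting one fixed percentage from all six will not solve the problem.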